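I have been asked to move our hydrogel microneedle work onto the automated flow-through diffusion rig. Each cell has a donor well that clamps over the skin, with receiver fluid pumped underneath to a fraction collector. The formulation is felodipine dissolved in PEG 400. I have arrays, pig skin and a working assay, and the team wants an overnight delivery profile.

These needles need water from the skin, since they barely swell in PEG 400. Under a loose mesh weight they could lift early, leaving me a night of blank fractions. I will surround each array with a spacer about 0.5 mm thick for swelling room, press the needles in, and cover both with a rigid open steel grid. The donor well will clamp that stack together, and only then will I add the liquid. The spacer thickness is a guess for this rig, so I will first check that pilot arrays finish swollen and embedded.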